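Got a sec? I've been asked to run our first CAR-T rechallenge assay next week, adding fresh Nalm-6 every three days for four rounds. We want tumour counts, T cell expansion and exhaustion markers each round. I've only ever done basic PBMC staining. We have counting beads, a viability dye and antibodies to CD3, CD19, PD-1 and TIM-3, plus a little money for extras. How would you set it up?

I'd run parallel wells and harvest one set per round, so sampling never disturbs the continuing cultures.

- Plate 50,000 CAR-positive cells with 50,000 Nalm-6 in 1 mL RPMI with 10% FBS in 48-well plates, in triplicate for each harvest. Omit IL-2, which can mask dysfunction.
- Include tumour alone, CAR-T alone and donor-matched untransduced cells with tumour, matching total T cell numbers.
- Stain a baseline on day 0. On days 3, 6 and 9, harvest one set, then gently replace half the medium in the rest and add 50,000 Nalm-6. Finish on day 12.
- At harvest, mix well and take a measured volume. Stain for viability and surface markers, add beads just before acquisition, and scale counts to the whole well.
- Split crowded or yellowing wells, recording the dilution for cumulative expansion.

Spend the money on a CAR detection reagent and CD10, since CD19 can be lost or masked under CD19 CAR pressure. Count tumour as live CD3-negative, CD10-positive cells. CD8 and LAG-3 come next. Set PD-1 and TIM-3 gates with fluorescence-minus-one controls, and remember that both also rise with activation, so exhaustion needs declining killing or expansion too.

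If cells allow, add an arm with five tumour cells per CAR-T cell, because potent CARs may clear every round at 1:1. Practise the stain and bead count this week on PBMCs mixed with Nalm-6.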